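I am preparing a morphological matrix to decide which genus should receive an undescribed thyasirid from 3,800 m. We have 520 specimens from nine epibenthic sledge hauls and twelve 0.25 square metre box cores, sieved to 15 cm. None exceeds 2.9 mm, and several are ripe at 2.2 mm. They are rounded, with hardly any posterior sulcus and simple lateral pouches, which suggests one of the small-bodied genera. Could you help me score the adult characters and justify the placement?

All your specimens came from the top of the sediment, and the characters supporting your placement also occur in the young of larger thyasirids. Ripe gonads do not settle this, because bivalves can grow and change shape after maturity. Nor do 520 specimens, since the same gear can miss large animals at every station. Work through the following before scoring.

1. Tabulate lengths by gear, with penetration, sieved depth and area.
2. Put most of your effort into finding deep-digging, large-volume samples. Borrow regional trawl lots that came up full of mud, including old ones, and inspect larger thyasirids filed under other names. Sieve any surviving deeper core layers separately.
3. Calculate what the cores could overlook. With no large animals in area A, the 95% upper density limit is about 3/A. Your 3 square metres therefore allow about one per square metre. Patchiness weakens that limit, and it says nothing about mud below 15 cm.
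4. Arrange a growth series and plot proportions against length, following angularity, lunule, sulcus, sculpture and pouch lobes as well. If a character is still changing in the largest shells, score its full-grown state as unknown.
5. Connect any larger candidates to your series by prodissoconch size and sculpture, or by DNA, since outline may mislead.
6. Report the observed maximum of 2.9 mm separately from ripeness at 2.2 mm. Without deep, bulky samples, state that larger individuals may have escaped collection and that full-grown size and form are unconfirmed. Call the placement provisional, and see whether it survives omitting the growth-dependent characters.

Your species may well be minute, and the same ceiling in deep-digging hauls would support that. The concern rests on a few field observations, with deep burial, rarity and patchiness all untested as explanations, so present larger adults only as a possibility.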